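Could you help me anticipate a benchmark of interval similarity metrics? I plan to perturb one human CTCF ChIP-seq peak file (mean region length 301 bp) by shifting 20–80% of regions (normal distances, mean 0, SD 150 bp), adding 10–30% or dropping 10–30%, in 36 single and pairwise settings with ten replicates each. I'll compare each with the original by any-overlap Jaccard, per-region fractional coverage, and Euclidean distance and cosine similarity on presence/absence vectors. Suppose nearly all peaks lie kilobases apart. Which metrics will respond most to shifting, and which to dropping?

Let's put the shift beside the peak width. With an SD of 150 bp, the average absolute move is about 120 bp, so a shifted 301 bp peak loses roughly 40% of its coverage. To lose all overlap, it must move two SDs, which happens about 5% of the time. Narrower peaks escape more often, but we would need many very short ones to change the picture. Landing on a neighbour could rescue an overlap, but kilobase spacing makes that negligible.

Now we can compare rough scores. Shifting 20–80% of peaks lowers coverage to 0.92–0.69, while only 1–4% lose their match, leaving Jaccard near 0.98–0.93. Dropping 10–30% takes Jaccard straight to 0.90–0.70. Coverage also falls to 0.90–0.70 if we average over original regions, but stays at 1 if we average over surviving regions, so we should state the direction.

For the vectors, we need to know what one entry represents. With N peak-sized entries scored by any overlap, the strongest shift leaves cosine around 0.96–0.98 and gives a Euclidean distance of roughly 0.2–0.3 times √N. The strongest drop gives a cosine of √0.7, or 0.84, and a distance of 0.55 times √N. Bins much smaller than a peak would make both vector metrics respond to shifts much as coverage does, but that isn't a concern with a region-level vocabulary.

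So we expect fractional coverage to respond most to shifting, while any-overlap Jaccard barely moves. Jaccard should respond strongly and linearly to dropping, matched by coverage only when the original regions are the denominator. Region-level cosine and Euclidean distance will both respond more to dropping than shifting, with cosine changing about half as much as Jaccard and Euclidean distance rising as a square root on its own scale. Pairwise settings should roughly compound these effects.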